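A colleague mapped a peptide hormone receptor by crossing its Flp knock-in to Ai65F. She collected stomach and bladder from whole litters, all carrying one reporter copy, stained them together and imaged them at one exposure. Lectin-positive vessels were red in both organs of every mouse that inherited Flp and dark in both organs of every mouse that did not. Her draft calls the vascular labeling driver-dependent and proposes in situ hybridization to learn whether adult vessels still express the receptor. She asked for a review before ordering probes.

Keep the conclusion and order the probes. Vascular labeling in this reporter is a concern when nobody has examined the same organs without the driver, because Ai65F alone can produce reproducible tdTomato in vessels of the gut, bladder and trachea. In that situation, probable background is the sensible default, although the evidence behind it is qualitative and narrow.

Here, the littermates without Flp had dark vessels in both organs, with the same reporter dosage, staining and exposure. Flp-independent activity therefore does not explain her signal, and the work can continue along ordinary lines.

First, she should show the two genotypes side by side for stomach and bladder, and keep the vessels on her map as Flp-dependent.

Second, she should run the planned hybridization on adult sections, with tdTomato detection and a vascular marker. Transcript in red vascular cells would support current expression. If a working probe finds none, earlier expression in those cells or their ancestors becomes a legitimate hypothesis, which she can test in younger tissue.

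Third, she should score unlabeled cells along with labeled ones. The number positive for both tdTomato and transcript, divided by all tdTomato-positive cells, is the predictive value. The same number divided by all transcript-positive cells is the sensitivity. Each organ needs its own figures, because a cross can mark most expressing cells in one place and overlook most in another.

Fourth, if coverage proves sparse, she can check agonist responses in intact tissue, where culture artifacts do not apply, and try a second reporter. Similarly sparse labeling would point toward the driver. If coverage is good, this step is unnecessary.

Her draft claims what her images support, and the proposed experiment addresses the remaining question. She does not need another control cohort for these two organs.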